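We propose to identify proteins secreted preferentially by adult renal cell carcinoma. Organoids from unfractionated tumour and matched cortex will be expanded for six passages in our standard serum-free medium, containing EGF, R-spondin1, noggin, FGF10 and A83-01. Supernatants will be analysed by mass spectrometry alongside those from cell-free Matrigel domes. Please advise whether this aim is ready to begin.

Matrix proteins would be most reviewers' objection, but the cell-free domes account for that background. My concern is the long expansion between collecting a mixed sample and measuring it. Growth conditions enrich whichever cells they suit, so the final population may differ from the label. Normal epithelium in your tumour digest could take over, leaving you comparing kidney with kidney and dismissing real markers.

Your medium risks encouraging this. Although the scarcity of Wnt and TGF-β pathway mutations suggests that these cancers would need R-spondin1 and A83-01, they form organoids without them, while normal kidney benefits from each. Why is not known.

Please derive the tumour cultures without those two, retaining 50 ng/mL EGF, which they generally require even after VHL loss. Add a two-week pilot removing each factor in turn from tumour and cortex side by side, to confirm which omissions are selective. Use one common medium for the brief collection period, and verify parental mutations and copy number in the cultures you collect from.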